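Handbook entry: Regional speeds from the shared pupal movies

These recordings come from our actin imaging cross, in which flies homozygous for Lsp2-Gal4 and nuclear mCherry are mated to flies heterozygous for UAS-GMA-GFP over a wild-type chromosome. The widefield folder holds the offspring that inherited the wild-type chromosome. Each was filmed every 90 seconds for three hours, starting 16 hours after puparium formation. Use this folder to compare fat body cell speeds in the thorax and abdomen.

A hasty report would see GMA-GFP in the cross and wrongly dismiss these speeds as distorted. That concern applies when the tracked cells express the reporter. Under Lsp2-Gal4, GMA-GFP can alter pupal fat body speed even when actin looks convincing, which makes LifeAct-GFP the better choice for combined imaging and tracking. The animals in this folder did not inherit the transgene, so analyse them in the ordinary way.

1. Make Z projections and confirm the pixel size and frame interval, because every speed depends on those calibrations.
2. Track the mCherry nuclei automatically. Nuclei give compact spots that are easy to follow as the cells change shape.
3. Retain tracks lasting 90 minutes or longer, so that a brief pause or sprint does not dominate a cell's value.
4. Play back the tracks and repair mistakes. A jump between neighbouring nuclei adds distance that neither cell travelled.
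5. Assign each track to a body region, using the same landmarks in all animals so that the categories stay comparable.
6. Divide each path length by its duration. Using only the distance from start to finish would understate the speed of a cell that turns.
7. Average by region within each pupa and subtract the abdominal mean from the thoracic mean. Report the average difference with a confidence interval across pupae, because cells in one animal are not independent replicates.
8. Check that the values are plausible. At this sampling rate, expect around 3 µm/min in the thorax and a little over 2 µm/min in the abdomen. A large departure is a reason to recheck calibration and tracking.
9. State the offspring genotype and frame interval with the result. Movies taken at five-minute intervals yield lower speeds and should not be pooled with these.

No reporter correction or replacement cross is needed.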